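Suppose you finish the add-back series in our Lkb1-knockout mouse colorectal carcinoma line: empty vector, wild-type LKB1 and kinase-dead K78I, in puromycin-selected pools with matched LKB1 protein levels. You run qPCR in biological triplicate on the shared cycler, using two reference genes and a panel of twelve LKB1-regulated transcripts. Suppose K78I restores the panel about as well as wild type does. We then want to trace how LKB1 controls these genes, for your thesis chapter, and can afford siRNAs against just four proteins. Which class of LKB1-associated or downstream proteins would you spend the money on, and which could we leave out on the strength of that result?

My first reading would be that these genes don't need LKB1 catalysis, which would send me to binding partners and let me drop the AMPK-family kinases. Before spending on that, I need to know what else could make K78I resemble wild type.

Puromycin and vector effects are shared with the empty-vector pool. Pools average out integration sites, and biological triplicates make a cycler artefact unlikely. LKB1 could shift a reference gene and so move all twelve transcripts together, but two references make that less likely, and I can see it in their existing Ct values.

The matched protein levels are less reassuring. They match the two add-backs to each other, but both could be far above endogenous LKB1. K78I removes the ATP-positioning lysine and severely impairs the kinase, yet I can't assume zero activity in cells, where it can still assemble with its activators STRAD and MO25. LKB1 also acts through other kinases, so a small residual activity from abundant protein could be amplified enough to saturate a transcriptional response. Selection may narrow the gap further, since active LKB1 often slows growth and the wild-type pool could become enriched for cells that respond weakly. Equal rescue therefore fits either a scaffold function or sufficient catalysis in both pools, and nothing I've measured separates them.

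Knocking down STRAD or MO25 wouldn't resolve this, because they support both the complex and its activity. Among the substrates, the SIKs have the most direct route to transcription, through CRTCs and class IIa HDACs, although favouring them for this panel is my guess.

Dropping the downstream kinases risks discarding the real pathway, so I would exclude no class on this result. Before ordering, I'd blot all three pools for phospho-AMPK and SIK-dependent HDAC phosphorylation. I'd spend the money on SIK1, SIK2, SIK3 and AMPKα1, pooling the SIK siRNAs because of redundancy, and switch to binding partners only if K78I leaves those phosphorylations at empty-vector levels while wild type restores them.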